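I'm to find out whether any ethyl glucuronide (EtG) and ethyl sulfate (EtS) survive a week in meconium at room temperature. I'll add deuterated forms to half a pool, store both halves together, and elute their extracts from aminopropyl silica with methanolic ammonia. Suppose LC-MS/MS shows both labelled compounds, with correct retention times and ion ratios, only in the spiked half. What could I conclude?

Metabolites from maternal drinking won't confuse things, because I'm following the labelled forms.

What gives me pause is the dirty eluate entering a delicate detector. Other constituents can weaken or cover a target's signal, making something present seem absent. Methanolic ammonia does release such interferences from meconium. For trace quantification I would elute EtS with ammonia in acetonitrile, wash with 1% formic acid in methanol, then recover EtG at 3%.

But my question is whether any survives, and the supposed result is positive. Suppression can't create peaks, and matrix peaks posing as my compounds would show in the unspiked half too. I could conclude that some of each survives, without saying how much. I'll keep the single elution with fresh 5% ammonium hydroxide in methanol.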